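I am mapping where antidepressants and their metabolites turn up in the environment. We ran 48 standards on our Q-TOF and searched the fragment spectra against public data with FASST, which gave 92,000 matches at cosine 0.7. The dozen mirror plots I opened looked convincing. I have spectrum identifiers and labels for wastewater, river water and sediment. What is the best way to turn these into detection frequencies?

Rescore all 92,000 matches before calculating any frequency. FASST scores simplified spectra, probably losing peaks that argue against a match, and a dozen plots cannot clean the remaining rows. Most could fail, although the loss for your drugs is unknown until you measure it.

Download each original scan by its identifier and leave out those you cannot obtain. With unfiltered, consistently scaled intensities, pair peaks one-to-one within 0.02 Da and compute Σ(aᵢbᵢ)/√(Σa² × Σb²), using pairs above the line and all peaks below it. Accept scores over 0.7 with three or more matched ions, inspecting borderline and two-ion cases. Track survival drug by drug, as losses may differ.

Next, search your standards against established libraries at those thresholds, skipping putative entries. Report the share of accepted hits whose query also matches an isomer or different structure as your minimum ambiguity.

Finally, calculate positive samples over searched samples for each environment. Compare frequencies before and after rescoring and across instruments. Detections stay putative until confirmed with standards, and noisy sediment spectra may conceal real ones.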